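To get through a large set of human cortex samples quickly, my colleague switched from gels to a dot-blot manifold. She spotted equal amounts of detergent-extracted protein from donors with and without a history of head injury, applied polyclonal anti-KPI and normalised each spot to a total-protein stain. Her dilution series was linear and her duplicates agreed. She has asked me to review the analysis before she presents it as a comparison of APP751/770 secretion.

Presented as it stands, the result would count protein that was never secreted, and possibly protein that is not APP. A dot combines everything the antiserum binds. On cortical westerns, that can include a band near 100 kDa which sAPPα and sAPPβ antibodies both fail to detect, perhaps immature APP or APLP2. Good linearity cannot expose this contribution.

Its share is not established, so she should examine extracts from both groups on a 7.5% gel. She should overlay anti-KPI and cleavage-specific anti-sAPPα in two colours, with anti-sAPPβ run alongside. If the extra band appears, the comparison belongs on gels. There she can measure just the KPI band matching the upper sAPPα band, cut the box off at the valley between the KPI bands, and list the lower one separately.

That still yields pooled APP-KPI, because detergent brings full-length APP into the same upper band. A statement about secretion needs the upper bands from the cleavage-specific antibodies. Dotting those antibodies would not substitute, since they also detect fragments of APP695.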